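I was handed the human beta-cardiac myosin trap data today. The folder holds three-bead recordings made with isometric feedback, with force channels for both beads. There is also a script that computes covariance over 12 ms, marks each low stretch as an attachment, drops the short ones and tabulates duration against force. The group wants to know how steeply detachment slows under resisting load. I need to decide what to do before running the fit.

I can't trust every ending the script finds. With feedback running, covariance can jump briefly to its unbound level while myosin holds on, which would chop up attachments and inflate my rates.

I'll join neighboring events whenever their gap is under 24 ms, twice my window, and motor-bead force never returns to the baseline of nearby long unbound stretches. I need both tests, since timing alone would swallow real rebindings. This goes before the length filter and all measurements, because dropping fragments cannot restore an attachment. Near zero force, I'll have to inspect the traces myself.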